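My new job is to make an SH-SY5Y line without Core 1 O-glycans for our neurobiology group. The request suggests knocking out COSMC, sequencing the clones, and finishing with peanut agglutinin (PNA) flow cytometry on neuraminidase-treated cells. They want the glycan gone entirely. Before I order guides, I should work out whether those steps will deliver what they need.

I need to change the target. SH-SY5Y keeps a weak PNA signal after COSMC is knocked out, and that signal probably comes from real Core 1. Perfect sequencing results would give me no grounds to write it off as background.

In HEK293, the equivalent signal is sustained by COSMC2, a relative of COSMC once thought to be a pseudogene, and deleting both removes it. The same dependence is likely in SH-SY5Y but has not been established. Going after C1GALT1 spares me that question, since it removes the synthase whichever chaperone is helping it.

After verifying the edit, I will digest cells with neuraminidase at 100 mU/ml for one hour at 37 °C and stain with biotinylated PNA at 0.2 μg/ml, alongside wild-type and no-lectin controls. With the enzyme gone, I can count a faint signal as background. Any cells at wild-type brightness will send me back to recloning.

A COSMC clone would earn only the description "strongly reduced." The group needs more than that, so I am ordering C1GALT1 guides.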